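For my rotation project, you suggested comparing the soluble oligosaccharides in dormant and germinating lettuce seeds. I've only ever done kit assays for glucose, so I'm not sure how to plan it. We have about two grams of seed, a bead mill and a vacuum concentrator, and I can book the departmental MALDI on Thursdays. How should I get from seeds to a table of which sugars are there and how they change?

I'd use hot ethanol extraction, practicing on one sample first.

1. Weigh four 50 mg batches per condition. Imbibe equally long, keeping dormant batches dark near 32 °C and germinating ones lit at 20 °C. Confirm with spare seeds.
2. Freeze, mill and add 25 µg maltoheptaose as an internal standard.
3. Extract twice with 1 mL of 80% ethanol (80 °C, 15 minutes). Spin, dry the supernatants and redissolve in 200 µL water, avoiding the oil.
4. Dilute tenfold and spot in triplicate with DHB matrix (10 mg/mL, with 1 mM NaCl).
5. Tabulate mass, likely identity and signal relative to the standard. Expect 365 (sucrose), 527 (raffinose) and possibly 689 (stachyose). Peaks 16 above these are usually the same sugars carrying potassium. For cell wall fragments, oxidation can also add 16, so list those pairs separately until checked by negative-mode LC-MS/MS.

MALDI can't distinguish isomers, so confirm key changes with a sucrose/raffinose kit.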